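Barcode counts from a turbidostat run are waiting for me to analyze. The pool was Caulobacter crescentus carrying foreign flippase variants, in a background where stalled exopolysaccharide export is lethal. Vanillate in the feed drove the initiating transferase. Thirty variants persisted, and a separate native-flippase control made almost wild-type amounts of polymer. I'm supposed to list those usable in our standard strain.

I can only call these candidates, since persistence shows rescue under vanillate control. The efficient control's yield doesn't tell me what native pathway entry will demand of weak variants, and most might die. I'll put each at the native flippase locus, keeping its expression signals, in cells with native transferase regulation and an induced backup flippase. Then I'll compare colony counts and sizes with the backup on and off, including native and unmutated foreign controls. A variant makes my list once it grows and produces polymer with the backup deleted.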